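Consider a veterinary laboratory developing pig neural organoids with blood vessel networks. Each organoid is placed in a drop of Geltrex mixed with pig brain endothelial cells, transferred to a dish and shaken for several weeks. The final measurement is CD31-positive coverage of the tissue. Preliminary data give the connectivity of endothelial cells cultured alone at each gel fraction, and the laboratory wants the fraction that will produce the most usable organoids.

The usual approach maximizes connectivity in gel alone, but that quantity does not determine the yield. For gel fraction c, a usable organoid requires an intact drop through handling and then an adequate network on the tissue. Therefore,

yield(c) = S(c) × N(c),

where S is the probability of surviving handling and N is the probability of an adequate network among survivors.

A stationary plate says nothing about S, which suffers with dilution. Drops already break easily at 60%.

The plate also misjudges N. The drop is a temporary carrier whose degradation brings cells to the expanding tissue, where they connect. N can thus remain useful when connectivity in gel is nearly absent, although vessels become sparse and discontinuous around 95%.

Both corrections favor denser gel, so start at 80%, using 20 µL of Geltrex and 5 µL containing 50,000 cells. These thresholds rest on limited human work. Estimate S and N on shaken pig organoids at 70%, 80% and 90%, holding cell density constant. Dilute only if N is inadequate and S stays high.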